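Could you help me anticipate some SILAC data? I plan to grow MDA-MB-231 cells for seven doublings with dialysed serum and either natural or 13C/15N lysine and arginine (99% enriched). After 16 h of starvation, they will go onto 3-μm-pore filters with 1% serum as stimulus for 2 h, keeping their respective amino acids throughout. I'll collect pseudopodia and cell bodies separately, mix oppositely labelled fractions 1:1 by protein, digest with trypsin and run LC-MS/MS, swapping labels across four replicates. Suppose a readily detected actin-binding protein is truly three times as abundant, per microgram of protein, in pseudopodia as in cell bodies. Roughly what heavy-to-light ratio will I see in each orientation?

I start from ideal ratios of 3 and 1/3, and ask what could put signal in the wrong channel. Leftover light protein is the obvious candidate. Seven doublings dilute the original protein to 1/128, or about 0.8%, and turnover lowers that further. Allowing roughly 1–2% light protein overall, heavy pseudopodia give 2.97/1.03 to 2.94/1.06, or about 2.8–2.9, while the reverse stays near 0.33. I would need around 10% unlabelled protein to pull the first ratio towards 2. The 99% isotope enrichment mostly produces a small peak one mass unit below the heavy peptide, so it adds almost nothing to the light channel.

Next I wonder about the serum stimulus, which could supply light amino acids if it isn't dialysed. At 1%, it adds roughly a few micromolar lysine and arginine against hundreds in the medium, and only a small share of protein is made in two hours. That is negligible. Starvation and the filters introduce no light source, since the labels are maintained, and adsorption or digestion won't meaningfully distinguish isotopes.

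The heavy arginine can do a second job, however, because cells can convert it to proline. That moves some heavy signal from proline-containing peptides into satellite peaks. A loss of 10–20% in those peptides would lower their ratios in both orientations, to roughly 2.3–2.6 and 0.26–0.30. Proline-free peptides are unaffected, so the protein estimate should shift less, and the label swap largely cancels the bias. I would look for satellites in a heavy-only digest and add unlabelled proline if they are appreciable.

I therefore expect a heavy-to-light ratio of about 3, probably slightly under, when the pseudopodia are heavy, and about 0.33 when the cell bodies are heavy. Mixing equal protein matches your per-microgram definition, so inverting the swapped ratios and combining them should recover close to threefold enrichment.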